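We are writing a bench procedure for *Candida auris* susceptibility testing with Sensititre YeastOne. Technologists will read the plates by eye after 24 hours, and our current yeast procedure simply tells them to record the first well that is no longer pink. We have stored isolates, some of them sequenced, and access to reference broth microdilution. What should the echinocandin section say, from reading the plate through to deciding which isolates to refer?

Your procedure needs an exception for caspofungin. The indicator responds to metabolism, which can continue in cells whose growth is inhibited. Some wild-type isolates consequently turn every caspofungin well pink, exactly as *FKS1* mutants can, and your present wording would call them highly resistant.

1. Confirm that the drug-free control has grown and turned pink.

2. Where the caspofungin row has a color change, record the first purple or blue well. Disregard any return to pink at higher concentrations, which is common in wild types.

3. Where the row is pink from end to end, switch to growth. This is the essential addition. View the well bottoms in a magnifying mirror and record the lowest concentration showing approximately 50% less growth than the control, regardless of color. Enter an off-scale MIC only when no well shows that reduction, and write down the endpoint used.

4. Score anidulafungin, micafungin and fluconazole by color. Extending growth reading to these drugs increases false susceptibility.

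5. Refer any isolate with micafungin or anidulafungin above 0.25 mg/L for *FKS1* sequencing or confirmatory testing. The tentative CDC breakpoint of 4 mg/L lets many mutants through. Caspofungin alone must never decide an echinocandin resistance call.

6. Validate before use, since the growth endpoint is subjective and off-label. Include sequenced mutants and wild types, some with all-pink rows. Have two blinded readers record both endpoints, and run reference microdilution from the same suspension. Count false resistance and false susceptibility, and compare with genotype too, because the reference method also misses mutants.

You could instead read all caspofungin rows by growth. That also removes most false resistance, but it slightly increases false susceptibility, matches reference MICs less closely and departs further from the manufacturer's instructions.

The evidence is limited to one laboratory and clade I mutants, with no outcome data. Treat 0.25 mg/L as a screen, and do not extend these rules to other species.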